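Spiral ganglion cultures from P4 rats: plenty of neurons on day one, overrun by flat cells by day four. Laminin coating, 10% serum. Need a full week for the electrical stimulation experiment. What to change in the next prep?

The flat cells are almost certainly fibroblasts and glia thriving on the serum. Plate in serum for a few hours or overnight, then switch to serum-free Neurobasal with B27, glutamine, and BDNF and NT-3 at about 20 ng/mL each. Change half the medium every two to three days.

Add 1 to 2 µM cytarabine (AraC) from about 24 to 72 hours to kill dividing cells, then wash it out, ideally before stimulation starts. Aim to thin the glia, since neurons do worse with none. Strip away as much capsule and lateral wall as you can at dissection, and put polyornithine under the laminin so neurons stay attached.

In the next prep, compare 0, 1, 2 and 5 µM AraC, count TuJ1-positive neurons and total nuclei on day seven, and keep the lowest dose that works. If it's still crowded, preplate on uncoated plastic for 30 to 60 minutes and collect the unattached cells, accepting some neuron loss.

If your readout is survival with stimulation, reduce the neurotrophins in all groups, because they can mask the effect.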